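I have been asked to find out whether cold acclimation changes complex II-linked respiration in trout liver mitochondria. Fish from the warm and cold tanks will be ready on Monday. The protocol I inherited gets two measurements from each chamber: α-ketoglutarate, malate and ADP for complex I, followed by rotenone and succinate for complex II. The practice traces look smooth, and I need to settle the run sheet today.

My second measurement depends on what I use for the first, because those substrates stay in the chamber. Rotenone limits oxaloacetate production from malate, but it leaves aspartate aminotransferase working:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Oxaloacetate strongly inhibits succinate dehydrogenase. Glutamate clears it, while α-ketoglutarate favours its formation. That probably explains why an α-ketoglutarate start can cost brain mitochondria two fifths or more of their succinate rate and conceal a moderate group difference. Smooth traces would give me no warning. The essential change is therefore to compare the tanks with glutamate present.

1. I will begin with 10 mM glutamate and 2 mM malate, without α-ketoglutarate, then add 2 mM ADP and 10 mM pyruvate and read complex I-linked respiration.
2. I will add about 1.5 µM rotenone followed by 10 mM succinate and read the plateau, titrating first to confirm these doses for trout.
3. I will finish with atractyloside for the non-phosphorylating rate.
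4. I will run the inherited mixture separately on each preparation and calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). The evidence is narrow and comes from mouse brain, so fish liver may behave differently. I will also see whether the acclimation effect depends on the mixture. A fixed correction would be unsafe because the groups may be suppressed unequally.
5. I will confirm the comparison in another glutamate run, adding succinate before rotenone.

If one group has a specific reduction in succinate oxidation, its complex I-linked and complex IV rates should be unchanged and its ratio of complex I-linked to complex II-linked respiration higher. I will tabulate absolute rates, since respiratory control ratios can stay level when both component rates fall. Any claim about the enzyme itself needs a direct assay. The tanks may turn out alike, but I will only say so from glutamate runs.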